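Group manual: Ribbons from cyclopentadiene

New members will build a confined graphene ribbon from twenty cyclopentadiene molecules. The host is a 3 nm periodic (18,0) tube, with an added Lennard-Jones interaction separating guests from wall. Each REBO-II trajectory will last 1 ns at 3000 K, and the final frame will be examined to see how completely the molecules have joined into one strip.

1. Set the attractive C–H exponent β to 1.54 Å⁻¹ in place of 1.4344, leaving other parameters alone. Otherwise, attached hydrogen prevents the rings from merging fully.

2. Resist going higher in either β or temperature. Experience shows that hotter tubes become unstable, and as little as 1.55 can yield a cage. Each precursor has its own tight working range somewhere within about 1.50–1.56.

3. Retain every hydrogen atom, because the setting was established that way. Whether gradual removal would do better is untested.

4. Score both the number of hexagons and the guests' average distance from their best-fit plane. Ring counts alone cannot tell a strip from a closed shell.

5. Treat the product as a constructed model. An isolated C–H bond now costs about 3.8 eV to break instead of 4.5, a choice made to reach a known product, so real kinetics, pathways and selectivity cannot be read from it.

6. If needed, retune in small moves to stay near that range. Rerun 0.01 higher for leftover hydrogen-rich fragments, or 0.01 lower for lumpy or curled carbon.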